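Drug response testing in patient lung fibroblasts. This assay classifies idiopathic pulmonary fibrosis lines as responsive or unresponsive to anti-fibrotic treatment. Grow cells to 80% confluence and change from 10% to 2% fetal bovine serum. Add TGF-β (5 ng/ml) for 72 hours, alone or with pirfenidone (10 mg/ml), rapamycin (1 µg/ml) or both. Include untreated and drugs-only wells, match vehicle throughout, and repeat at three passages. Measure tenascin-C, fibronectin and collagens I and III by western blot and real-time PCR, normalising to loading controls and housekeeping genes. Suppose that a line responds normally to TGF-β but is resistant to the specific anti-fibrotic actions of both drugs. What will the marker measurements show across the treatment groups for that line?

A fibroblast given 10 mg/ml pirfenidone meets about 54 mM drug, hundreds of times typical patient plasma levels and roughly ten times the upper doses commonly used in culture. It then remains there for 72 hours in only 2% serum. It is likely to stop growing and curtail protein synthesis within hours, then round up, detach or die. Resistance to a specific anti-fibrotic action offers no protection, and matched vehicle does not reproduce the stress.

Normalisation cannot rescue this, because injured survivors can lose matrix expression disproportionately to housekeeping products. Rapamycin, at about 1.1 µM, is a smaller concern, being mainly cytostatic, although it may modestly reduce translation.

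TGF-β alone should therefore raise all four markers, and they should remain largely elevated with rapamycin. With pirfenidone, alone or combined, they will probably fall to baseline or below, or become unmeasurable, making this resistant line look responsive. Pirfenidone wells without TGF-β should also show cell loss and poor RNA and protein yields. Before any line is classified, pirfenidone should be titrated, over roughly 0.1–1 mg/ml, with viability and cell counts under the same conditions.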